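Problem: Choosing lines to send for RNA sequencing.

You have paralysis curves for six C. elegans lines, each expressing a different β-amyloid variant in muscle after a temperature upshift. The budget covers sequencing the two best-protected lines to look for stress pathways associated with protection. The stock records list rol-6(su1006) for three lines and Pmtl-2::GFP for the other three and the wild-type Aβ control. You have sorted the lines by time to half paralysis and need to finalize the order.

Action: Rebuild the ranking before ordering. Roller lines paralyze later than GFP lines with an identical construct, so a pooled list favors Rollers. You could end up sequencing differences that have nothing to do with protection.

1. Add a Roller line expressing wild-type Aβ. Both references must share the candidates' temperature-sensitive smg-1 background.
2. Rerun each candidate beside the reference with its own marker, at least three times, using three populations and over 100 worms per genotype. Pilot each marker's scoring window, starting GFP lines about 12 hours after upshift.
3. Within each run, subtract the matched reference's half-paralysis time from the candidate's. Shortlist by these differences.
4. Check whole-lane Aβ, normalized to loading, by immunoblot at about 24 hours to catch low expressers.
5. Sequence the chosen lines with their matched references.

Do not rescue the old list by deducting a fixed Roller allowance. The delay is documented in only a few strains from one laboratory, and its size may vary. Where possible, confirm finalists in a pair carrying the other marker.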